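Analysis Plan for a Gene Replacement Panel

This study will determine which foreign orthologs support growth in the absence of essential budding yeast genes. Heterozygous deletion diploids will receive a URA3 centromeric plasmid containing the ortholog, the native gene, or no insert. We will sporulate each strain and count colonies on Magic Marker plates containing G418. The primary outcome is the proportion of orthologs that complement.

Every negative here would rest on haploid-selection plating alone, which can miss approximately a third of complementation, including partial and even native-gene rescue. All negative or ambiguous constructs will therefore undergo tetrad dissection alongside both controls, continuing to about fifteen plasmid-bearing wild-type spores. Following a week without selection, recurrent G418-resistant, Ura-positive, 5-FOA-sensitive spores will establish rescue, even as small colonies or third survivors. Negative calls will require valid tetrad controls. Because supporting evidence is sparse and inconsistent across laboratories, we will report both assays to check the local miss rate.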